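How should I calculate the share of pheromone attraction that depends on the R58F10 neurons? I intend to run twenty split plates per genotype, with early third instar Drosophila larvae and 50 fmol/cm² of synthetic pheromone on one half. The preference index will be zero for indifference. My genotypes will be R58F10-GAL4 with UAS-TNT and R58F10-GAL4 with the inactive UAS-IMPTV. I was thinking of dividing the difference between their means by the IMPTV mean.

Your denominator needs a different genotype. Under these conditions, IMPTV larvae are more attracted than TNT larvae but less attracted than larvae expressing neither toxin. That shortfall may come from the inactive protein, the driver, the insertion or the background. Your formula would give a share of an already weakened response, and your two groups would understate both normal attraction and the total deficit.

Run twenty more plates with larvae carrying UAS-TNT and an empty attP2 site, in a matched background and interleaved with the others. Call their mean B, the IMPTV mean I and the TNT mean T.

The total share lost is (B − T)/B. Of that, (B − I)/B disappears even without synaptobrevin cleavage, which is why you still need the IMPTV plates. The remainder, (I − T)/B, estimates the share removed by synaptic block when the toxin lines have comparable backgrounds and expression. Resample plates within each genotype to get confidence intervals.

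Report B as normal attraction, give the total share lost, and quote (I − T)/B as the conservative answer to your question.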